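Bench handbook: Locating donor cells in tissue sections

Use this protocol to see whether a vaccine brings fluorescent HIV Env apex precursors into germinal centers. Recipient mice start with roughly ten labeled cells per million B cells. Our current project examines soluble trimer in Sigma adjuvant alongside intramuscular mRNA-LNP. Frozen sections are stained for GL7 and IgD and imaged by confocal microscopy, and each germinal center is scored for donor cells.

A section can contain large germinal centers without donor cells simply because of where the protein was injected. This formulation primes rare precursors poorly from muscle, even at a dose that works intraperitoneally.

1. Assign the main protein group to intraperitoneal injection. Borrowing the mRNA route risks a false negative that extra sections cannot rescue.
2. Blend 10 μg of trimer in 100 μL of PBS with 100 μL of adjuvant for at least 25 minutes. Give the whole volume 24 hours after transfer to keep dose and timing consistent.
3. Freeze spleens on days 8 and 13, because that is where this response is read. Take inguinal nodes from thigh-injected animals.
4. Treat intramuscular protein as an additional control, since it shows what route contributes. Evidence beyond one trimer and adjuvant is lacking, so try both routes with new materials.
5. Reserve tissue for antigen and epitope-knockout staining by flow cytometry, because location does not establish specificity.
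6. Before reporting absence, check epitope-specific serum IgG and an intraperitoneal control near 100 precursors per million. Host germinal centers can form without the intact target epitope.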